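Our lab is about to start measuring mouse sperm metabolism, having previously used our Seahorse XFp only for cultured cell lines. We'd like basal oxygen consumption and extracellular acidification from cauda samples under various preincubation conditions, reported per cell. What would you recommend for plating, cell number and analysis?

Mouse sperm give steady flux readings without being attached when loaded at about 8 × 10⁶ per 200 µl well. Oxygen falls substantially during a measurement, yet recovers fully as the instrument mixes and waits. You therefore needn't recreate a monolayer. This is known for B6D2F1 males, while other strains and poorly motile samples remain open.

Plan on two animals per plate. Resuspend the sperm in modified Tyrode's containing NaCl in place of HEPES and bicarbonate, and equilibrate for 12 minutes. Set mix, wait and measure to two, one and three minutes, and average readings three to six.

Your usual whole-well normalization won't transfer, because the chamber samples just 2 µl. Count 10 µl from each mixed well at the end, then divide the rate by (sperm per µl × 2 µl). Check for settled cells before mixing, since the formula presumes an even spread and sperm beneath the sensor would exaggerate the answer.

Begin with eight untreated cycles, then rotenone and antimycin A (1 µM apiece). If raw oxygen fully recovers throughout, rates are level from reading three and inhibition lowers respiration, adopt the unattached setup.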